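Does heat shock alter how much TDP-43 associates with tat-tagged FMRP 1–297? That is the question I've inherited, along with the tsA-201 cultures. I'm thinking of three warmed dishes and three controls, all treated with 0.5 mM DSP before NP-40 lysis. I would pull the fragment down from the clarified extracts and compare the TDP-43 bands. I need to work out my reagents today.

The number I have to change is 0.5 mM. That much DSP leaves most of this fragment in the pellet of a tsA-201 lysate, so I'd be comparing leftovers. At about 10 µM it stays largely soluble and brings down known partners.

So little DSP might add nothing to partner capture, which earns a no-DSP pull-down a place alongside. For the six main dishes, I'll dilute fresh 10 mM stock 1:1,000 in PBS and treat the washed cells at 10 µM for 30 minutes at room temperature.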